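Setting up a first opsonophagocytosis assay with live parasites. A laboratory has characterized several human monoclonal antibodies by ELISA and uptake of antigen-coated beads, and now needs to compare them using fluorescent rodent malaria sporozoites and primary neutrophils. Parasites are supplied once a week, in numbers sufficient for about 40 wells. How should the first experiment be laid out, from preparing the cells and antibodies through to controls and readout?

Use the first delivery to establish the assay window with the best bead-assay antibody, an isotype and one donor. Confirm first that the antibodies bind these sporozoites, since those against P. falciparum CSP generally need a transgenic line.

Start near the concentration where bead activity disappears and dilute downward. Potent anti-CSP antibodies can opsonize live sporozoites at low ng/mL, so bead doses probably overshoot and can kill parasites directly.

Isolate neutrophils that morning by negative selection or density gradient, and hold them at room temperature in RPMI with 10% heat-inactivated FBS. Keep freshly dissected salivary gland sporozoites on ice, filter out mosquito debris and use them within a few hours.

Opsonize 10,000 to 20,000 sporozoites per well for 30 minutes, keeping count and volume fixed because antibody can be depleted. Add 20,000 to 50,000 neutrophils, spin briefly and incubate at 37°C for 15 or 30 minutes. At each time, run duplicates of antibody at 125, 25, 5, 1, 0.2 and 0.04 ng/mL, top-dose isotype and no antibody, making 32 wells. Add duplicates of top-dose antibody on ice and with cytochalasin D to estimate surface attachment, plus parasites alone with and without top-dose antibody to check viability. That leaves two wells for setup. Neutrophils alone and uninfected gland material with neutrophils need no parasites.

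Stop with cold buffer, stain for CD66b and viability, and promptly measure the percentage of live single neutrophils carrying parasite fluorescence. Sporozoites are much dimmer than beads, so reset the gates, and confirm internalization by microscopy.

The midpoint is uncertain, so shift lower if uptake is uniformly high, or higher if it is absent or still rising, as it may be with weaker antibodies or other antigens. Once uptake clearly exceeds the isotype, compare antibodies around the midpoint at the better time point across three donors, including the same reference antibody every week.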